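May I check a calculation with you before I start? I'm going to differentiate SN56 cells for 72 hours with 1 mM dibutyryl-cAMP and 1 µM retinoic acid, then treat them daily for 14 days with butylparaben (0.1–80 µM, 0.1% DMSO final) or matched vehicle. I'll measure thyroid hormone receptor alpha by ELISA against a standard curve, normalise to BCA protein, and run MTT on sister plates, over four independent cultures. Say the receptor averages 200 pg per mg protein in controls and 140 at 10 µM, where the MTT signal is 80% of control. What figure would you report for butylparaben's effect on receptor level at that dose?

The ELISA gives the amount of receptor, and dividing by BCA protein already allows for having less cell material in a well. MTT reflects cell number and metabolic activity, so dividing by 0.8 as well would correct twice. Could two weeks of DMSO contribute? At 0.1% it is usually well tolerated, and your controls get the same exposure, so any effect of the carrier is already in the 200. That leaves 140/200, or 0.70. I'd report a 30% reduction in receptor per mg protein at 10 µM relative to vehicle (60 pg/mg lower), with a confidence interval from the four cultures, and give the 20% fall in MTT signal alongside it.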